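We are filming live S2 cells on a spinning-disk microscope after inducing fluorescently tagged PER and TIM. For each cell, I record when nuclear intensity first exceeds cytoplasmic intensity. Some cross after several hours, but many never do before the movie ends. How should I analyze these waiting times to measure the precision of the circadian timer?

First establish what the cells are waiting for. PER and TIM need importin α1 to enter, and some S2 sublines appear undersupplied, which could produce both your late cells and those that never cross. In flies, its abundance does not seem to limit period.

Film parallel dishes from induction onward, one co-transfected with constitutive full-length importin α1 and one with empty vector. Compare crossing times and the fraction that ever cross. If either improves, report that import capacity shapes your distribution. Reserve claims about timer precision until you have checked pacemaker neurons.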